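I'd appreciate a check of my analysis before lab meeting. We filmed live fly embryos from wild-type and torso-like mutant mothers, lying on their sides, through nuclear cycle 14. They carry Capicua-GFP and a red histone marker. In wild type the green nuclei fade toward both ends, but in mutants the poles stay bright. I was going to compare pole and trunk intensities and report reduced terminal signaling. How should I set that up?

Your pole-to-trunk comparison suits this experiment. Bright poles in a Torso pathway mutant are misleading when the reporter is a strongly expressed PIP3 sensor such as GFP:Grp1[PH]. That probe can remain enriched after the upstream signal is gone, possibly by binding other lipids, so it needs membrane-to-cytoplasm measurements in separate buds, followed up to cycle 10 metaphase.

Your green protein is Capicua, a nuclear repressor whose readout involves no lipid binding. Torso signaling through ERK lowers its nuclear level at the poles. Bright polar nuclei are therefore just what reduced signaling should produce, and you can use the movies you have.

1. Choose the same interphase window for every embryo, such as early cycle 14, timed from the preceding division. Avoid mitosis, when the nuclear signal disperses.
2. Confirm that acquisition settings match and that the nuclei are not saturated. Use a plane near the middle of the embryo so that pole and trunk nuclei lie at similar depths.
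3. Segment somatic nuclei from the red channel, so that nuclei with little GFP are still included. Leave out pole cells and yolk nuclei.
4. Define the regions once, for example the outer tenth of egg length at each end and the central fifth for the trunk.
5. Subtract background measured in embryos without GFP. For each end, divide mean polar nuclear intensity by mean trunk nuclear intensity.
6. Plot one anterior and one posterior ratio per embryo, and compare genotypes at each end with a Mann–Whitney test. Show the profile along the whole axis as well.

Wild-type ratios should lie well below one. If the mutant ratios move toward one, report that Capicua is no longer cleared normally from polar nuclei, which supports your reading of reduced terminal signaling.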